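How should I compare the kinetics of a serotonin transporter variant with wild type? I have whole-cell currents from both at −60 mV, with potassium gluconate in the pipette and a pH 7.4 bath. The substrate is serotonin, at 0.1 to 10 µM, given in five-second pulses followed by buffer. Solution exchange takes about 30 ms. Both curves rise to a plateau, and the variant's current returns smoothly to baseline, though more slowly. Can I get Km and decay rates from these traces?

Yes, the standard analysis suits these data.

Buffer washout becomes misleading with lipophilic amines, which diffuse into the cell as neutral bases and then leak back to reactivate the transporter. Those call for recording at pH 5.5 and switching directly into saturating blocker. Your only substrate is serotonin, which is polar and crosses membranes poorly on its own. Brief pulses of up to 10 µM will not build that kind of leaky reservoir, so keep your bath and your washout.

1. Subtract the baseline and measure the steady current near the end of each pulse, leaving out any initial peak.

2. Normalize to 10 µM serotonin in the same cell. This removes differences in expression, but it also means that the normalized maxima cannot compare turnover between constructs.

3. Fit I = Imax·C/(Km + C) for each cell, where C is the serotonin concentration. Expect a wild-type Km a little below 1 µM.

4. Choose the lowest nearly saturating concentration for each construct, roughly five to ten times Km, and fit a single exponential to the washout. Start the fit after exchange is complete. Your 30 ms is comfortably faster than the expected wild-type time constant of about a third of a second.

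5. Compare Km values and decay rates between constructs, treating cells as the replicates.

6. Report voltage, temperature and both solutions with the rates. Peak recovery with high internal sodium and no potassium measures dissociation in exchange mode, so those values are not comparable with yours.

Wild-type decay reflects the potassium-dependent return step. Your variant's slower decay suggests a slower step in its cycle, although these traces cannot identify which one.

If you later add lipophilic substrates, be aware that experience with the acid and blocker procedure differs among labs. Check it then by running buffer and blocker washouts side by side.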